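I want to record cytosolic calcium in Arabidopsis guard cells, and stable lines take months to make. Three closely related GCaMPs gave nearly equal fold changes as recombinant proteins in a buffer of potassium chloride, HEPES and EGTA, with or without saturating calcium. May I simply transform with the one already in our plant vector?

Your recipe leaves out magnesium, which guard-cell cytosol contains. Millimolar Mg²⁺ can brighten calcium-free GCaMP severalfold without affecting saturated fluorescence, and relatives one residue apart can respond very differently. The tie is therefore unresolved.

Before setting any aside, measure both endpoints again at matched protein concentration and cytosolic pH, with 0.5, 1 and 2 mM free Mg²⁺, corrected for EGTA binding. Favor the sensor whose saturated-to-calcium-free ratio stays highest. The limited evidence may not transfer to plants, so compare the leaders by transient expression before making stable lines.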